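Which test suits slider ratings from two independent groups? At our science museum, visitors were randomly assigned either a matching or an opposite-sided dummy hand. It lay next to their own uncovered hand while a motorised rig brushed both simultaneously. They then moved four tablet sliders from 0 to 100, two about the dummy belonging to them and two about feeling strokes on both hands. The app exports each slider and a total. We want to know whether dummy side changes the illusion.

Average the two belonging sliders for each visitor and compare the groups using Welch's t-test. Leave the app's total aside. When people can see their real hand, synchronous strokes may be felt on both hands almost equally with either dummy, although the opposite-sided one feels less like their own. Adding the touch sliders can therefore bury a real ownership effect, whatever the response format.

Report touch separately, with a confidence interval for the group difference, as the evidence that it is unaffected is slim. High touch scores alone do not demonstrate ownership.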